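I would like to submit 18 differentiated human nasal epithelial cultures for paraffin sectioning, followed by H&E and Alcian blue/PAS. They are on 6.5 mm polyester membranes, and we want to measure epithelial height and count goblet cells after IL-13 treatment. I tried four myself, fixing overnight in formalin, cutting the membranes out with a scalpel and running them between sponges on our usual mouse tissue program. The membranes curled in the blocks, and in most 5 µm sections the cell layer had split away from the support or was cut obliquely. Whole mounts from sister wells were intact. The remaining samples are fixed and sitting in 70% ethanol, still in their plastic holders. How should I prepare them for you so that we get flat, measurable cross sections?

Please leave them in their holders in 70% ethanol and send them submerged, labelled and leakproof. Your intact whole mounts suggest processing damage, probably from curling and sponge pressure.

- We would support each membrane in HistoGel or 2% agarose before cutting it free, then use a short biopsy cycle without sponges.
- We would bisect it, embed both halves cut edge down, and cut 4 to 5 µm sections onto charged slides.
- Include fixation times and a sample list, and nominate one spare or control to run first. If it still splits, resin embedding is the fallback.

Request three levels about 100 µm apart for both stains. Score them blind, avoiding edges and oblique stretches where the membrane looks thicker, and report goblet cells per millimetre of membrane.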